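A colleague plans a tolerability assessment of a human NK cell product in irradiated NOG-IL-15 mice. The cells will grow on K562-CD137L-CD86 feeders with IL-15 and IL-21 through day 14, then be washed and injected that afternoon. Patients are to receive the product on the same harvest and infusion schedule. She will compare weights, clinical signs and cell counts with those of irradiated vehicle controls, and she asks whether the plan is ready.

Cells taken directly from this kind of culture cause weight loss in NOG-IL-15 mice one to two days after transfer, especially following irradiation. When the aim is simply to establish NK cells in the animals, the right preparation is to wash them and rest them without cytokines for the last 2–4 days, which prevents the loss.

Here, though, patients will receive cells that stay in cytokines until the day of infusion. Her assessment has to use that same product. Resting lowers the cells' activation and IFN-γ output, so adding it would give her tolerability data on a preparation nobody intends to administer. Any early loss beyond that in the vehicle controls belongs in her results.

She should expect a dip that is usually transient but can be drastic with some donors. Her weighing should include a baseline and daily readings for at least three days, with approved humane endpoints applied. She should go ahead as planned, keeping IL-15 and IL-21 in the culture until harvest.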